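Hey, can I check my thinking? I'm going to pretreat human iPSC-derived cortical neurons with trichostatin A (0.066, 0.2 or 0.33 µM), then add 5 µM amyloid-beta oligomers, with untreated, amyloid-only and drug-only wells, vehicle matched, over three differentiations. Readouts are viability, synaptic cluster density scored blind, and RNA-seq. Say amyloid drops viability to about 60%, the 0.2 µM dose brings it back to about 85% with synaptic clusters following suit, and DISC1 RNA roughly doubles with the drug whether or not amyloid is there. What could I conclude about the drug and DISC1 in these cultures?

If I imagine this ending in a wrong answer despite clean controls, I first work back to the cells, since every well shares their history. Reprogramming resets many epigenetic marks, so DISC1 might respond differently in an aged brain. But these neurons still have working histone deacetylases, and the claim concerns these cultures against their own vehicle controls. Resetting limits extrapolation without undermining that comparison.

Next I wonder whether selective survival could enrich for cells that already express more DISC1. A doubling would need a large population shift, and it also happens without amyloid. Provided the drug-only wells stay healthy, I find that unlikely.

I would conclude that 0.2 µM trichostatin A pretreatment partly protects these neurons, preventing roughly 60% of the viability loss and preserving synaptic clusters, and that it roughly doubles DISC1 RNA independently of amyloid. I couldn't yet say that DISC1 causes the protection, because the drug changes the expression of many genes. To test that, I would confirm that DISC1 protein rises, knock it back to about baseline during treatment, and see whether protection weakens.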